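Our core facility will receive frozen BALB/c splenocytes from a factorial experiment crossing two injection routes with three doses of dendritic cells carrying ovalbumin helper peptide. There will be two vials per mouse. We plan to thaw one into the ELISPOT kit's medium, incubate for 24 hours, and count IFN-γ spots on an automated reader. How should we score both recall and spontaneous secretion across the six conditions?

Have the reader export raw no-peptide counts for every mouse. Thawed cells, like fresh ones, can show heavy background in kit medium in just one immunization group, so five clean conditions would not establish that the sixth was activated in vivo.

Should that pattern appear, split second vials from affected and unaffected mice between kit medium and serum-free base RPMI. Incubate for 24 hours with and without peptide. If the background disappears in RPMI alone while recall persists, score all six conditions in RPMI and report the apparent spontaneous secretion as dependent on medium.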